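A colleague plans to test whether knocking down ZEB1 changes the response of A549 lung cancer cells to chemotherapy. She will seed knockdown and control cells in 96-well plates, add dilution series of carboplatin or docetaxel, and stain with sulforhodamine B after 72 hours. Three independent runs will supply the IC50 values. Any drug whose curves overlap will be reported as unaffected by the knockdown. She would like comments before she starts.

The controls and repeats are sound, but overlap at 72 hours would not justify "unaffected." In OVCAR-3 cells, carboplatin resistance from inhibiting miR-200c or miR-141 is invisible at 72 hours and exceeds 10-fold at 120 hours. Such masking is not established for ZEB1 knockdown in A549, but the extra plates cost little. A docetaxel shift would offer no reassurance, because an exposure long enough for one drug can be too short for another.

She should add a 120-hour carboplatin exposure to each run, at a density that keeps untreated wells growing throughout. She should also extend the dilutions downward and fix one plate at dosing. At each time, she can then normalize each line to its own untreated wells and report IC50(knockdown)/IC50(control) with a confidence interval.

If a gap opens late, she should compute GR = 2^[log(T/T0)/log(U/T0)] − 1 from the treated (T), untreated (U) and starting (T0) signals. A gap that survives this correction is a sensitivity change at 120 hours, while one that vanishes points to unequal growth. If the curves overlap at both times, she should report no detectable difference through 120 hours.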